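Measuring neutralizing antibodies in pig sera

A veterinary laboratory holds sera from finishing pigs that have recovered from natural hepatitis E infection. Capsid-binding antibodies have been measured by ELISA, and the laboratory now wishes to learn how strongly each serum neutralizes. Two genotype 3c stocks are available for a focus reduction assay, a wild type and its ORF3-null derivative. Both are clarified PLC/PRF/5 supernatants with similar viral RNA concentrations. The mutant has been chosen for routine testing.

Both stocks require the same detergent treatment. Although losing ORF3 nearly abolishes release from A549/D3 cells, PLC/PRF/5 cells continue to export membrane-covered particles. Anti-capsid antibodies cannot reach these capsids, so even a serum with a titer in the thousands may appear negative.

Combine nine parts supernatant with one part 10% (w/v) sodium deoxycholate, reserving a mock-treated portion. After 2 hours at 37°C, centrifuge in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes. Recover the retained virus, adding buffer exchanges if similarly processed medium is cytotoxic, and determine its focus titer.

Validate with known positive and negative sera against both preparations. Dose-dependent inhibition that emerges only after treatment indicates that the capsid was shielded. For unknowns, begin with about 100 focus-forming units and fourfold serum dilutions, incubated for 1 hour at 37°C. Report the reciprocal dilution that halves the focus count.

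These titers do not demonstrate protection against enveloped virus in blood. Evidence for the mutant's behavior is narrow, so repeat the paired controls for other strains or producer lines.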